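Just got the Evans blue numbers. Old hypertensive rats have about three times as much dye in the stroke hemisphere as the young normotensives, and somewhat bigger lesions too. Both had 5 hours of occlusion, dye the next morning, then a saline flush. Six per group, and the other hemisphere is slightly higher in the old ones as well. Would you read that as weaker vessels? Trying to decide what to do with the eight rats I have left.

Not yet. The old rats probably do leak more, but bigger lesions, higher pressure and dye trapped in unflushed vessels could all contribute. The higher opposite hemisphere suggests baseline leak or a poorer flush, and your design can't separate age from hypertension.

I'd start with the data you have:

1. Subtract each rat's contralateral value and plot the result against lesion volume. More dye at similar lesion sizes supports a barrier difference.
2. Check slice photographs for hemorrhage, which is common after five hours of occlusion and carries dye with it.
3. Check dosing, since heavier rats dosed by weight can reach higher plasma concentrations.

If the gap survives, use the eight rats to see where the dye is, ideally four per group with the same timings. Record blood pressure, save terminal plasma, and flush with heparinized saline at a fixed pressure until clear. Then fix and section, imaging Evans blue fluorescence before staining adjacent sections for IgG, collagen IV and H&E.

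More tracer outside vessels in equally injured tissue means a leakier barrier, while bleeding and basement membrane loss would support structural weakness. Dye confined to lumens means trapping.

If all eight are old hypertensives, I'd lower pressure from reperfusion in half. Less leak would implicate pressure, though four per group will only reveal a large effect.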